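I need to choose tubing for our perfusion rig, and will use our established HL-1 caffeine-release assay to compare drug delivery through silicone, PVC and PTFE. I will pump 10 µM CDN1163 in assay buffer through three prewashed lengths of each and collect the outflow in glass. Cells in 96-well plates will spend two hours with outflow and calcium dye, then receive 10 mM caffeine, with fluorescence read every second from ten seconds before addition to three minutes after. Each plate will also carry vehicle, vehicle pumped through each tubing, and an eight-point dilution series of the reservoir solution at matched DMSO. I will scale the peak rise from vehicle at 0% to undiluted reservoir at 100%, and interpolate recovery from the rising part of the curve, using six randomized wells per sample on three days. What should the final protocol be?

My 10 µM solution contains only about 3 µg of CDN1163 per millilitre. A metre of 1 mm bore tubing holds 0.8 mL against roughly 30 cm² of wall, and at 1 mL/min a good fraction of the drug has time to diffuse to that wall. With such a lipophilic compound, losses of tens of percent seem plausible in silicone and PVC, and probably less in PTFE. Those losses will depend on flow and on how long the wall has been absorbing drug, so a quick flush could make all three look good.

Loss to the plate worries me less because standards and outflows share it. Pumped vehicle should expose leachates that affect the cells, and matched DMSO covers the solvent. One reading per second should adequately catch a caffeine response lasting several seconds, with any clipping shared by the standards.

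The weak point is where my samples land on the curve. If the half-maximal concentration were 2 µM with an ordinary slope, losing half the drug would still give 86% of the reservoir response, and a steeper curve would hide the loss almost entirely. With well scatter of, say, 15 points, eighteen wells give a standard error near four before day effects. I could therefore end up with every outflow on the plateau and nothing to interpolate. After fourfold dilution, full and half recovery would read about 67% and 46%. These figures are guesses, but dilution should help most if the plateau is flatter than I expect.

I will keep the assay and controls as planned, collecting outflow at the rig's actual length, flow and temperature over a normal application period. I will plate each outflow both neat and diluted fourfold in matched vehicle, prepared in glass, and calculate recovery from whichever falls on the steeper rising part of that plate's curve, correcting for dilution. The tubing with consistently highest recovery and an unaffected vehicle response goes on the rig.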